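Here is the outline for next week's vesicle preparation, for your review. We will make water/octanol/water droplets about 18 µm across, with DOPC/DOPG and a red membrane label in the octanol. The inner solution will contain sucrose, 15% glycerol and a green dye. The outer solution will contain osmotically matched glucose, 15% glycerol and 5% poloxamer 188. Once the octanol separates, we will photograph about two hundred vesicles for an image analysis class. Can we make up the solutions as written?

Octanol can detach from a double emulsion whether or not the membrane survives, so a preparation is judged by the oil-free vesicles that still hold their dye. Your two labels will let you see those directly.

The distinction matters most in recipes that use 5% poloxamer 188 without glycerol. Small DOPC/DOPG droplets can then almost all rupture as the oil separates, as happens with roughly 16 µm droplets when the outer poloxamer is raised to 5% after they form. Results without glycerol differ between labs for unknown reasons, so someone using such a recipe should compare small batches at their usual level and at 0.1% w/v.

Your solutions both contain 15% glycerol, and the customary 5% poloxamer works in recipes containing glycerol. You have no reason to add that comparison or reduce the surfactant. Going down to 0.1% could even make extra work, since separation can stall at that level and leave oil caps for days.

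Run the preparation in the ordinary way:

1. Make up both aqueous solutions as outlined, and confirm that their osmolarities match.
2. Dissolve the lipids and membrane label in octanol, and form droplets at your normal flow settings.
3. Collect them gently into an observation chamber containing outer solution, and allow your normal time for separation.
4. Image both colors. Look for a continuous red outline around a green interior, with no attached oil.
5. Tally any oil-capped vesicles separately. They can also hold dye, but should not count toward your two hundred.
6. Photograph fresh fields at the same settings until the class has enough examples.

The plan is approved. Make up the solutions as written, including the 5% poloxamer.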